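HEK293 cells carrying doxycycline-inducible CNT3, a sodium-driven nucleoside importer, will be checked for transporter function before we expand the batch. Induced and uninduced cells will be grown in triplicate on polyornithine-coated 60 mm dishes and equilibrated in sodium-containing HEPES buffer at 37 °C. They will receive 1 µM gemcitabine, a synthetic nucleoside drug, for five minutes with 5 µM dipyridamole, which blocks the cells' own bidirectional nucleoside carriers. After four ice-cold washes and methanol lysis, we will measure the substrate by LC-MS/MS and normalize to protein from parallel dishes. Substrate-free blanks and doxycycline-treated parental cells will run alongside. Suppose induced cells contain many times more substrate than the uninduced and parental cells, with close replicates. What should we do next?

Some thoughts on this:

Gemcitabine in the lysate could have come from inside the cells or from buffer left on the dish, so carryover is my first concern. If each wash leaves even 5% of the previous liquid, four washes dilute the original solution 160,000-fold. The drug is small and hydrophilic, and any that clings to polyornithine or plastic should cling about equally in the control dishes. That shared background would shrink the fold difference, so it cannot explain this result.

Once inside, gemcitabine can be phosphorylated by deoxycytidine kinase or deaminated, and either change removes it from the parent mass that LC-MS/MS follows. Some could also leak out during washing, although the cold slows carriers and dipyridamole inhibits the main exit during loading. These losses make the measurement an underestimate of uptake. To create a false positive, they would have to be far greater in both controls than in induced cells. Doxycycline alone doing that is excluded by the treated parental cells, and a clonal quirk is excluded by the uninduced ones. The underestimate would matter for a transport rate, but hardly for a check of function.

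Could the drug be entering by another route? It crosses lipid membranes poorly, and 5 µM dipyridamole largely blocks the equilibrative carriers while sparing CNT3. Any remaining entry also occurs in the controls. A sodium-free comparison would confirm the coupling mechanism, but that is already known for this transporter and would not change the decision.

That leaves the protein values, which come from different dishes and so miss any cells lost in the washes. The coating limits detachment, and a manyfold artifact would require most control cells to come off, consistently across replicates, while induced cells stayed put. That is implausible and would be obvious by eye.

I am confident that this result would show functional, inducible CNT3, since none of these effects could reasonably produce it. The next step is to expand the batch as planned.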